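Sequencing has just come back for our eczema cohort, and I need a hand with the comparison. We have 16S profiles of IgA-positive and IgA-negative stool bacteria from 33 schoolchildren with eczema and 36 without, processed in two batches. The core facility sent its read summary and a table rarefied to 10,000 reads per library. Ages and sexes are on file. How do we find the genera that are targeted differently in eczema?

Use that read summary to give every child a value of rel_depth = log2(raw IgA+ reads / raw IgA− reads). Your rarefied table hides this gap, yet the IgA Index may still depend on it, creating or masking an eczema association. The evidence is sparse, so test the term yourself in index ~ eczema + rel_depth + batch + age + sex. Show results with and without it, and doubt genera that appear only without it. Also plot rel_depth by diagnosis, since regression cannot untangle groups whose values hardly overlap.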